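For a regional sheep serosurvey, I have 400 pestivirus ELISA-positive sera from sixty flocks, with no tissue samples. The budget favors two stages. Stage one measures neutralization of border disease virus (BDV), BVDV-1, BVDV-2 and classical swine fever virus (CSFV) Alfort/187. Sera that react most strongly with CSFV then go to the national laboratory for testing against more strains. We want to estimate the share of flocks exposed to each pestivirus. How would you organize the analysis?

A quick tally would risk counting flocks exposed to a CSFV-related ovine pestivirus as BDV flocks. Their sera can neutralize Alfort/187, a genotype 1 strain, less well than BDV, so they would never reach stage two, where their strong reaction with genotype 2 CSFV might appear.

Move genotype 2 into stage one, preferably as both Diepholz and Catalonia01. If money is short, test fewer sera per flock against the fuller panel. That panel should also contain your existing viruses, a second BDV strain so that a local one is covered, and ideally the ovine pestivirus.

Obtain parallel endpoint titers and retain each species' maximum per serum. Assign a flock only when its animals consistently show the same species at least fourfold ahead of the next. BDV must therefore outrank genotype 2 too. Where genotype 2 leads BDV and BVDV fourfold or more, record suspected CSFV-related exposure and have the veterinary authority exclude swine fever.

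Keep your estimates provisional, since this pattern is little validated, especially for old infections. Revisit flagged flocks at lambing for material to sequence.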